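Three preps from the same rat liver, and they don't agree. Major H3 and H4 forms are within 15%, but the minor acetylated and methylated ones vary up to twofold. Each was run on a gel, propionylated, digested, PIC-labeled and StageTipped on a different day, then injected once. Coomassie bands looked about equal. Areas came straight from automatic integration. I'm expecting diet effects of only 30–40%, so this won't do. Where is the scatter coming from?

My best bet is automatic integration of weak peaks, followed by day-to-day derivatization differences. Minor forms suffer most from misplaced boundaries, swapped isomers and interference. Equal Coomassie bands only confirm similar input.

Start by reviewing the existing files in Skyline with consistent boundaries. Use a tolerance of 10 ppm or tighter to separate acetyl from trimethyl, confirm isomers by their fragments, and express each form as a fraction of its peptide family.

Then inject one prep three times, and all three preps back to back. If repeat injections scatter, the measurement is limiting, so load more or use PRM, aiming for ten points across each peak. If the preps now agree, it was instrument drift. If only the preps differ, look at the bench work.

In that case, search for missing propionyl or PIC labels, setting both as variable modifications, and for propionylation on serine, threonine and tyrosine. Incomplete labeling calls for fresh reagents, pH 8 and ammonium-free buffer at the PIC step, while hydroxylamine reverses overpropionylation. The solution recipe (1% PIC, 60 minutes) can also under-label gel extracts, weakening minor peaks. If you use it, switch to 3 µL of 5% PIC in acetonitrile per 10 µL of buffered peptides for 90 minutes at 37 °C, and check that unlabeled signal falls. Selective loss of early eluters points to the StageTips, so dilute away acetonitrile and acidify before loading.

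For the diet study, process balanced groups together, randomize injections and run a pooled control every six to eight samples. Aim for technical CVs below 15% before choosing animal numbers. If scatter persists, drop the gel, since liver gives ample acid-extracted histone for solution digestion.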